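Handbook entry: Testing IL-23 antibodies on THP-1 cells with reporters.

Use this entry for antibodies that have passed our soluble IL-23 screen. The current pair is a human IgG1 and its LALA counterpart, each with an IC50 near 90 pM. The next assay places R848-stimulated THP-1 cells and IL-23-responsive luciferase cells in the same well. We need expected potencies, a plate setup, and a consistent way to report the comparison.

1. **Measure a baseline.** Premix each antibody with THP-1 conditioned medium and titrate on the luciferase cells, so that readout differences cannot masquerade as shifts.

2. **Expect wild type near baseline and LALA 5-20 times higher.** This decision matters most. A 90 pM baseline predicts about 90 pM and 450-1,800 pM, respectively. Cytokine released continuously beside reporters appears harder to neutralize, even at matched bulk levels. Anchoring to CD64 seems only to offset that difficulty. Holding LALA at 90 pM and expecting wild type to improve would put both estimates about tenfold too low.

3. **Make twelve threefold dilutions from 180 nM.** Starting 100-fold above the highest expected IC50 lets the weaker curve reach its plateau.

4. **Prime THP-1 cells overnight with 10 ng/mL IFNγ.** Confirm CD64 by staining, since producers without Fc receptors offer no anchor.

5. **Plate 250,000 producers and 20,000 reporters per well of a 96-well plate.** Add antibody together with 8 µg/mL R848, so it is present when secretion begins.

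6. **Read at the signal peak.** Locate it with an antibody-free time course, expecting about 16 hours, to get the widest signal window.

7. **Fit four-parameter curves.** Confirm both plateaus and average log IC50s across experiments. Report each shift from baseline and the ratio between antibodies, because the ratio alone hides which one moved.

8. **Check the cause.** Swap Fc regions both ways where possible. Potency should follow the Fc only in co-culture. Measure IL-23 transcripts to check for altered production, and block CD64 to see whether wild type approaches LALA.

These ranges are for planning. Their evidence base is narrow, and the mechanism is partly inferred. Human IgG may shrink the advantage seen in bovine serum, and clinical benefit is unproven.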